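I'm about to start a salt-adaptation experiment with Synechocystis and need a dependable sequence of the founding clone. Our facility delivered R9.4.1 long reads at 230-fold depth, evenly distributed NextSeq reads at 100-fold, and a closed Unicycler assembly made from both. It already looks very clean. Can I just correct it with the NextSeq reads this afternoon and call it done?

That shortcut could leave dozens of wrong bases in your founder, some later masquerading as mutations. Many probably lie in repeats, where short reads map ambiguously. First apply a single round of medaka with the appropriate basecaller model, then four NextPolish rounds with your NextSeq data. The intermediate sequence will look far worse, with errors in the low thousands, but these are largely easy homopolymer fixes. The final count should approach single figures. Because this is not established for cyanobacteria, keep your quick version too, and check conflicting positions against long and short reads.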